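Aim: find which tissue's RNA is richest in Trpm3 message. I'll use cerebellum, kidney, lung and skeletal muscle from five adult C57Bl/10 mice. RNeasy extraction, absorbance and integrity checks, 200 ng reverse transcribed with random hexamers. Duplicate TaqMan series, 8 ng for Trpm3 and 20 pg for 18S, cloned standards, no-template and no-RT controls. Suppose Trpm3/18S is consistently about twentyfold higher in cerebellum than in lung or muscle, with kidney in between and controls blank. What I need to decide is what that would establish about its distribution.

I first want to know whether the denominator could produce a twentyfold difference. Ribosome content per cell varies considerably between tissues, but I'm comparing equal amounts of total RNA, of which roughly 80% is ribosomal and a fifth to a quarter is 18S. That fraction might shift by tens of percent, or twofold at a stretch. Creating this result would take a twentyfold shift, about 4.3 cycles, which is implausible in intact RNA and would be obvious in the raw 18S values. It could matter for cerebellum versus kidney only if those were close.

Next I wonder whether anything saturates or runs out. Reverse transcribing 200 ng is well within ordinary capacity, and random hexamers prime both targets. My 20 pg input represents roughly five million 18S copies, comfortably within a normal standard curve. The 8 ng input represents several hundred cells' worth of RNA, so even one Trpm3 transcript per ten cells gives tens of copies before conversion losses. Lung and muscle could be noisy at that level, but the consistency across mice argues against noise explaining the gap. The 400-fold input difference is common to all tissues and cancels.

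I would conclude that cerebellar RNA is the richest of these four in the Trpm3 message my probe detects, about twentyfold above lung and muscle, with kidney intermediate. That establishes relative abundance in bulk RNA from adult mice of this strain, without identifying the expressing cells, measuring channel protein or ranking tissues I haven't sampled.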